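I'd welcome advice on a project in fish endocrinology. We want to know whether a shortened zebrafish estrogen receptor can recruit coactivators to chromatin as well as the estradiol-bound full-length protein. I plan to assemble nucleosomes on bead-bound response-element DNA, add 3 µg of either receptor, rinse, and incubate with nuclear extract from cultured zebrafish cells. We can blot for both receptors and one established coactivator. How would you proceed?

Let that established coactivator tell you how much of each receptor to use. For the human androgen receptor variant ARv7, with naked DNA and HeLa extract, about four times the ideal input yields less coactivator even after rinsing, while the agonist-bound full-length receptor tolerates more. Your receptor, extract and template all differ, so take this as grounds to check whether 3 µg would make your short form look unfairly weak.

Run the whole chromatin pulldown with 0, 0.75, 3 and 12 µg of each protein, keeping template, extract, incubation time and washes constant. Blot for coactivator and for receptor left after the final wash. Should recovery still be improving at 0.75 or 12 µg, continue in that direction. Confirm any fall using independently purified protein.

Then compare the forms on one gel in each of three independent experiments. Give absolute recovery as well as (coactivator signal − no-receptor signal) / retained receptor, and follow up differences in cells. Separate inputs are a serviceable choice, though not known to be more accurate than equal ones. Use each protein's peak or lowest plateau amount.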